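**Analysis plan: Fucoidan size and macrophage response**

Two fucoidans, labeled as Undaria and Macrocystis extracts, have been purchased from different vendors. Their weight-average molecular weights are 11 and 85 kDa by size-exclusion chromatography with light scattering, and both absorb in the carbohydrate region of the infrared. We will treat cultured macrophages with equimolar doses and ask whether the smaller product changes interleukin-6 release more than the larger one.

Dose calculations will wait until both lots are shown to contain fucose and sulfate. The existing sizes and carbohydrate bands could also come from powders without fucoidan, so an apparent size effect might reflect different substances.

Each unpurified powder will undergo three checks.

1. We will examine its spectrum for the sulfate band at 1210–1260 cm⁻¹.
2. We will quantify fucose, glucose, mannitol and uronic acids per gram against standards, using anion-exchange chromatography with pulsed amperometric detection. Samples will be run with and without hydrolysis (10 mg, 2 M trifluoroacetic acid, 120 °C, two hours).
3. We will estimate sulfates per sugar from combustion data as 2.25 × (%S/%C), treating all sulfur as bound sulfate on six-carbon residues.

Consistent evidence of abundant fucose and sulfate will qualify a lot for molar dosing. Absence of either will trigger replacement, and a product consisting mostly of other components will be called a mixture. Even with both lots confirmed, two products cannot establish a size effect. That would need further testing, such as comparing size fractions from one verified lot.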